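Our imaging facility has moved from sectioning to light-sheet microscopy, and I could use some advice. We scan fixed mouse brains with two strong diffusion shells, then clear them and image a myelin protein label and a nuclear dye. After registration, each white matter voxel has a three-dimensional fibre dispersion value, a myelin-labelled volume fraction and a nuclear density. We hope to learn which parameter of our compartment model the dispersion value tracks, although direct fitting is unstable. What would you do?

Enter dispersion, myelin fraction and nuclear density into the same regression. Imaging in three dimensions does not remove the tendency of dispersed tracts to be less myelinated. Used alone, dispersion can pick up density's small effect on the spherical mean, which is the main thing distinguishing fanning from axons being displaced by extra-axonal space. The wrong explanation can then win decisively.

After inspecting the correlations, fit both shells' l=0 and l=2 invariants on the three centred metrics plus an intercept. Define Δy as the dispersion coefficients times that metric's 0.1th to 99.9th percentile span, and bootstrap voxels for covariance C.

From about 20,000 prior draws, learn the mean μ and covariance Σ of each parameter's signal derivative at the intercept signal, exchanging fractions pairwise. Integrate the likelihood N(Δy; aμ, a²Σ + C) over positive and negative a, then normalise across candidates.

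This is not established for cleared tissue, so compare against a dispersion-only fit. Accept a winner only if its predicted pattern matches yours, which for orientation dispersion means practically unchanged shell means.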